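A correction misleads whenever its reference behaves differently from the way we assumed. Lipid analysts divide a lipid's signal by that of a labelled copy, expecting instrument drift to cancel. Over several days, for unknown reasons, their relative response can wander, so identical samples give different concentrations.

Virologists score entry into cells against a supposedly universal envelope protein. Some cell lines resist that control, probably because its particular route is blocked, and dividing by it inflates every other score. Neither reference cancels only what it was meant to.

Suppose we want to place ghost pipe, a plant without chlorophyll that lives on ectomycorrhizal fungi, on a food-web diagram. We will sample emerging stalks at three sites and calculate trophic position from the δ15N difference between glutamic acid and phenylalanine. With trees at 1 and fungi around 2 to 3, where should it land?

You might say 3 or higher. But this subtraction also trusts a reference, and a rising reference drags the answer down. Our labelled copy, our control envelope, is phenylalanine. Only measurement can tell us how it moves, and it rises. Expect about 1 or a little less, down among the trees.

The few fungal comparisons available put such plants' phenylalanine 11–20‰ above the fungus, with glutamic acid nearly unchanged. So keep the two apart. Sample the fungus and several autotrophs within replicate 2 × 2 m plots. Draw your nitrogen arrow from fungus to plant if both amino acids clearly exceed the autotrophs' values and phenylalanine shows the larger gain over the fungus.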